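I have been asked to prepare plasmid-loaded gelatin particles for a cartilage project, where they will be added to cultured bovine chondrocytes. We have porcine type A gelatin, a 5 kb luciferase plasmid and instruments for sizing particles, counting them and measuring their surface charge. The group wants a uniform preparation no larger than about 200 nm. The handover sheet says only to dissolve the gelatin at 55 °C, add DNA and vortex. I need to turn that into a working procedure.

Read literally, the sheet has me adding DNA to hot gelatin. That sounds sensible, since loose coils ought to wrap a plasmid easily, but I should expect particles more than double the size, with a much wider spread. The missing cooling step is my main correction. Tight packing may depend on helices that melt above roughly 40 °C, though nobody should treat that as settled.

1. I will dissolve the gelatin at 55 °C in purified water near pH 6, without salt. Its concentration must equal the mass ratio times the DNA concentration, so with plasmid at 100 µg/mL I need 2–10 mg/mL to cover 20:1 to 100:1.
2. I will hold both solutions in a 37 °C bath until they actually reach that temperature.
3. I will pipette the DNA into an equal volume of gelatin and vortex at top speed for one minute.
4. I will record diameter, polydispersity index (PDI) and zeta potential at every ratio. I want 150–200 nm and a PDI around 0.2, slightly to one side of zero charge. Neutral complexes clump, so two good ratios tell me nothing reliable about those between them.
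5. Since these particles must survive medium, I will then give them four rounds of 30 minutes at 55 °C and 5 minutes at 0 °C. This probably gels the finished complexes, and it spares me a crosslinker that might bond to the plasmid.
6. I will count cycled and untreated samples by nanoparticle tracking before and after four hours in medium at 37 °C, expecting substantial losses even with cycling.

Support for this comes from one gelatin, with the temperature effect established only at 100:1 and cycling only at 30:1. I will therefore check mixing temperature with our stock, including 23 °C, which may do nearly as well as 37 °C.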